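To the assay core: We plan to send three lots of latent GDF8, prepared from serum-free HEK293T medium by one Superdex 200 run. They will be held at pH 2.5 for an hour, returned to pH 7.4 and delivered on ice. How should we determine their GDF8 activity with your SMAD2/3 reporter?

Reply: Acid killing our cells is little concern, since you neutralize first. However, a partly purified sample meets a shared pathway here, and a readout with several inputs exaggerates whichever one it is named for. Infrared estimates of hydrogen bonding run high in some oxidized amides because radicals drain the same band, probably by gathering neutral molecules.

Your lots retain host proteins, and acid can make such material signal without GDF8, possibly through latent TGFβ. They could look too potent despite clean untreated wells, orderly dilutions and good standards.

We'll therefore assay with and without the selective antagonist GASP1 at 100 nM, convert both readings to mature GDF8 equivalents, and report the difference. Please send identically purified and acidified empty-vector medium, which should match the leftover signal. Include untreated aliquots of everything, so that we can confirm activation by the ligand's own protease in TLL2-transfected cells.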